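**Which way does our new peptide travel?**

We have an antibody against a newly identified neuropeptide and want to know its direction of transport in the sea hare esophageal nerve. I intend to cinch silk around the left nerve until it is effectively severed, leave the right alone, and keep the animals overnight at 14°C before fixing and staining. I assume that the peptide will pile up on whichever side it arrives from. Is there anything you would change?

Wait three days before fixing, and measure loss of staining as well as buildup. With Aplysia cholecystokinin in this same nerve, the side disconnected from the cell bodies fades by then, without a detectable pileup opposite, and hands-on experience suggests that overnight is too soon. Your peptide may behave differently, so include a later group.

Compare mean intensity on both sides of the silk with the right nerve, using the same imaging settings. Fading suggests a source across the knot, whereas brightening suggests one on that same side. Backfill toward the suspected source and immunostain to confirm it.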